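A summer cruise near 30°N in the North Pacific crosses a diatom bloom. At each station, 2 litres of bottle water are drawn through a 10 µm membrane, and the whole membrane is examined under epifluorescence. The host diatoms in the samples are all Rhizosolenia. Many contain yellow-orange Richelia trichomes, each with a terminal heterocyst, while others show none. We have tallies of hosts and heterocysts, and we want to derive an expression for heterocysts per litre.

The usual approach counts orange trichomes on the membrane, which fails if symbionts are retained but unseen. With concentration C, volume V and visible fraction f, the expected tally is N = C × V × f. In Hemiaulus hauckii, Richelia can fluoresce only red and vanish against the filter, driving f towards zero, so live cells must be crushed on glass. These hosts, however, are Rhizosolenia, whose symbionts show orange on filters. Taking f as approximately one gives C = N/V. Divide each heterocyst tally by 2 litres and report it.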